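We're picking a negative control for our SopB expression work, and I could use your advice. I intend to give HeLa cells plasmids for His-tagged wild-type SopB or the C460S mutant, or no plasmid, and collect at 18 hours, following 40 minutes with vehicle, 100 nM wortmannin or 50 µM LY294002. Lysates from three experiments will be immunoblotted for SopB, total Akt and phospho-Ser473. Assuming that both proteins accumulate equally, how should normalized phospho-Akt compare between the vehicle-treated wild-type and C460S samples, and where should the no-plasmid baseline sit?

I start from what the mutation removes. Cysteine 460 is the catalytic residue of SopB's phosphoinositide phosphatase motif, and Akt activation depends on that activity. With equal accumulation, the two transfected samples share the tag, protein burden and transfection stress, so those effects should largely cancel.

The no-plasmid sample is less well matched, because it lacks both foreign DNA and expressed protein. Could transfection itself shift phospho-Akt? It might do so modestly, but it would have to rival SopB's strong stimulation to obscure the result, which is unlikely. Normalizing to total Akt corrects loading, while untransfected cells in each dish dilute the difference without reversing it.

I also wonder whether 18 hours of expression could give different inhibitor sensitivity from brief bacterial delivery. It could, and that would matter when extending the wortmannin and LY294002 results to infection. However, the comparison here involves only vehicle-treated samples, and sustained expression gives the inactive enzyme no way to regain activity.

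I expect normalized phospho-Ser473 to be clearly higher with wild-type SopB, probably severalfold as a rough estimate, and C460S to sit at or near the low no-plasmid baseline. That baseline needn't be zero, particularly in serum. I would use C460S as the main negative control and keep the no-plasmid sample to show basal phosphorylation.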